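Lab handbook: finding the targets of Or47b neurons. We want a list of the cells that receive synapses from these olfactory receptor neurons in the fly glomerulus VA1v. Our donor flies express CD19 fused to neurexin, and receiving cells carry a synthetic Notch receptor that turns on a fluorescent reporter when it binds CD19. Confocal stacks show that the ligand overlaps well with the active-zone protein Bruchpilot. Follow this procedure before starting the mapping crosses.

1. **Do not approve a ligand on staining.** Neurexin fusions can be enriched at active zones and still label projection neurons of other glomeruli, probably because residual ligand activates receptors at nonsynaptic contacts. Syntaxin, Dpr10 and DIP-gamma fusions share this fault. Syndecan fusions can trace selectively despite appearing along axons.
2. **Start with neuronal synaptobrevin and syndecan.** Put the CD19 extracellular domain after synaptobrevin's transmembrane segment or at syndecan's amino terminus. Use a receptor carrying neuroligin's intracellular domain for postsynaptic targeting.
3. **Make wrong answers visible.** Express each ligand in Or47b neurons, and restrict the receptor to projection neurons across many glomeruli so that local interneurons do not hide dendrites. A membrane-bound reporter shows which glomerulus each cell enters.
4. **Count known non-partners.** This step decides the choice. Count labeled uniglomerular neurons with dendrites outside VA1v, and reject any ligand that exceeds the background in driverless controls. Score multiglomerular neurons separately, since they may be real partners.
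5. **Check sensitivity.** Compare labeled VA1v neurons with the known cell count. Even a specific ligand can miss a whole group, possibly through low receptor expression, so stain for the tagged receptor before interpreting an absence.
6. **Try one and two ligand copies.** A higher dose can reveal missed partners. Repeat step 4 at each dose, because extra ligand could also reach non-partners.
7. **Map with both ligands if both pass.** Report the fraction of hemispheres showing each partner. Performance depends on the circuit, and syndecan can collect in cell bodies, reveal fewer targets and label the donors themselves.
8. **Call new partners candidates.** Confirmation requires electron microscopy or paired recordings.

This advice rests on a few fly glomeruli and particular overexpressed constructs, and results from other labs are mixed. Run step 4 on our own stocks, and repeat it for every new design.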